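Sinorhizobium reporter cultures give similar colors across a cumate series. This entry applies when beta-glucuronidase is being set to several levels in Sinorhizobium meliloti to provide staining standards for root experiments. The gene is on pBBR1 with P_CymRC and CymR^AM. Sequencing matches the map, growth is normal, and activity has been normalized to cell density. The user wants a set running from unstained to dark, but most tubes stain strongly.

The usual remedy is to dilute the cumate further, but that cannot remove expression occurring without inducer. First confirm that the assay is not saturated, then suspect the repressor. CymR^AM contains S110G and A171V, which weaken the off state and squeeze induction into lower doses.

Rebuild the plasmid with serine at 110 and alanine at 171. Although A171V contributes most, correct both. Preserve P_CymRC and the rest of the engineered cassette, including its codon-optimized repressor gene.

This hybrid is tighter than the evolved and canonical circuits on pBBR1 in E. coli and Burkholderia. That does not establish the order in Sinorhizobium, so compare all three on one backbone, and check whether your strain degrades cumate. Use solvent alone and doses from a few micromolar upward until activity plateaus. Evaluate background, peak and graded interval independently.

Finally, blot uninduced cells and compare their product formation with an enzyme-free control. Some staining can persist without a visible band. If it interferes, move the circuit into the chromosome at single copy and reassess.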